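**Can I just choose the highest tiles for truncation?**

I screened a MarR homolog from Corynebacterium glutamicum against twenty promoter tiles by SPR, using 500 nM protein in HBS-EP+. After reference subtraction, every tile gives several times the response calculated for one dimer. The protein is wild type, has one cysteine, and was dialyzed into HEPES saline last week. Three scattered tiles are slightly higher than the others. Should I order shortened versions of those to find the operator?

**Best answer**

Hold the order, because that ranking may say little about the operator. Exceeding the one-dimer maximum suggests multiple sites or multimers, and your protein has spent days without reductant. One cysteine per subunit is sufficient for disulfides between dimers, which could load every tile with extra mass.

Reduce some protein first, and run the twenty tiles again with freshly added 1 mM DTT in the instrument buffer and sample diluent. Stay at 500 nM, keep the same salt and leave out competitor, so that any change can be attributed to reduction. If most responses fall away, confirm the survivors at 10, 100 and 1,000 nM against unrelated DNA, and truncate those.

This behavior is not established across the family, so also use mass photometry to see whether untreated and peroxide-treated samples contain heavier species that DTT removes. If reduction has no effect, consider aggregation, charge-driven binding or the chip surface.

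Even a dramatic DTT effect would not show that oxidized protein binds more tightly, or that it senses oxidants in cells.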